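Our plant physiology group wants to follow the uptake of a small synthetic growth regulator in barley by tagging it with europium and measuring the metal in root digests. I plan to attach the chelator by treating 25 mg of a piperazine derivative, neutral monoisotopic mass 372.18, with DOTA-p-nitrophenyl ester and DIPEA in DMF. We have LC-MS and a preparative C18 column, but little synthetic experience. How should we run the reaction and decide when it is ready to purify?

Disappearance of the amine does not by itself mean that the mixture is ready. This reagent can leave some of the conjugate bearing up to three surplus p-nitrophenyl groups, and you would lose that portion by collecting only the expected mass. With sulfonated biaryl PD-L1 ligands on piperidine or piperazine linkers, a period of heating removes these species, and the likely reason is that they revert to product. Your growth regulator is a different scaffold, so include a small check.

First, run the coupling in dry DMF with DIPEA at room temperature. Sample it until the amine is used up, which should take around two days.

Second, look for your conjugate at a neutral mass of 758.36, which is the amine plus 386.18. Then look at 879.38, 1000.40 and 1121.42, remembering to convert these to the ions you observe. If none of the heavier three appears, purify directly. If they do appear, do not write off the reaction, however untidy it looks.

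Third, withdraw two small portions and add an internal standard to each. Keep one on the bench and the other at 70 °C for 3 hours, then compare their product-to-standard ratios. Product gain is what counts, because adducts could also vanish by forming something useless.

Fourth, if the warm portion gains more product, stir the whole batch at 70 °C for 3 hours, before you evaporate it or add acid. If it does not, leave the batch unheated. Heating is a workable route with no proven yield advantage over direct purification, so let your comparison decide.

Fifth, after any heating, confirm by LC-MS that product has risen and adducts have fallen. Explore extra time or a little water on a sample if some remain.

Finally, cool the mixture, evaporate the DMF and separate it on C18 using water/acetonitrile with 0.1% TFA. Identify p-nitrophenol at 317 nm, and take the fractions with mass 758.36 forward to europium loading.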